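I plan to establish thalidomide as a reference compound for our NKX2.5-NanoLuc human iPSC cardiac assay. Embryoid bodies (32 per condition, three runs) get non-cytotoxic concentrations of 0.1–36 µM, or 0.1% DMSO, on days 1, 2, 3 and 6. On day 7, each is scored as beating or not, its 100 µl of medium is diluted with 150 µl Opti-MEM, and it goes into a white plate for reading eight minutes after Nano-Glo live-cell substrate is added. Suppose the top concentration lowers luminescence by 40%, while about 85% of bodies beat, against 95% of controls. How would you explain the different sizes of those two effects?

I start with what each readout counts. Luminescence is graded, reflecting how many cells express NKX2.5 and how strongly. Beating is a threshold, since one small patch of working cardiomyocytes makes a whole body positive. A body could lose much of its cardiac tissue and still beat.

Could thalidomide instead dim NanoLuc directly? The bodies aren't washed, so diluting 100 µl to 250 µl leaves a nominal 14 µM. However, thalidomide hydrolyses in warm medium with a half-life of hours, and the last dose was a day earlier, so I'd expect roughly a few micromolar at most, plus ring-opened products. These would have to be fairly potent inhibitors inside cells to remove 40% of the signal, and I have no particular reason to expect that. Adding day-old dosed medium to control bodies just before reading would check it, but it is an unlikely explanation.

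Then I consider the handling. DMSO can influence differentiation, but it is matched at 0.1%. Opti-MEM and cooling during transfer can alter contraction and enzyme rate, but scoring comes first and both groups are handled alike. The white plate and fixed eight-minute wait also apply equally. Substrate may reach outer cells more readily, which could modestly distort the ratio if treatment changes body size. Smaller bodies could also give less light without any cytotoxicity, so their diameters would help me distinguish reduced growth from a selective cardiac effect.

I would read this as a real, partial reduction in NKX2.5-expressing cardiac tissue or its expression level, with most bodies retaining enough cardiomyocytes to beat. Luminescence registers losses across all the bodies, whereas beating falls by only ten percentage points because few drop below the threshold. The two results are compatible, and the reporter is the more sensitive measure, although 40% less light need not mean exactly 40% fewer cardiomyocytes.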